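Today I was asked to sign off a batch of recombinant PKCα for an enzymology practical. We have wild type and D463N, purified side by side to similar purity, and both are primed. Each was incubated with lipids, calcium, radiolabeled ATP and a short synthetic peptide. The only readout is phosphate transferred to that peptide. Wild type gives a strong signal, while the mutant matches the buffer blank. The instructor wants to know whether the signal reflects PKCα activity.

I will subtract the blank and accept D463N as an ordinary negative control. I would hesitate if it had failed to rescue a cellular function, because a primed mutant that binds ATP poorly can lose conformation-dependent roles along with catalysis. That would call for D463H alongside it and measured ATP affinities. Labs differ on how far this applies, so it needs checking in any cells one uses. Here, though, the readout is phosphate transfer itself, which no scaffolding role can supply. I can attribute the signal to PKCα and release the batch.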